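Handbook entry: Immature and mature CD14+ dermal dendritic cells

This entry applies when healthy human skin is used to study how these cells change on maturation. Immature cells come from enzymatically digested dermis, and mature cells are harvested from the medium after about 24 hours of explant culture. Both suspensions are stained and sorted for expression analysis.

1. **Collect CD14+CD1c+ cells from both suspensions.** Digests also hold CD14+CD1c− macrophages, which seldom migrate. A gate on CD14 alone therefore makes subset differences look like maturation, and excluding CD1c+ cells throws away the migrating population.
2. Draw that gate within live, single CD45+HLA-DR+CD3−CD19− cells, omitting autofluorescent and XCR1+ events. This removes autofluorescent macrophages and cDC1, but leaves the CD1c− macrophages for step 1 to exclude.
3. Run fluorescence-minus-one controls for each suspension and accept dim positives, because culture lowers CD1c slightly.
4. Try out the collagenase and the yield beforehand, because enzymes can strip markers and double positives are rare.
5. Bank the digest's CD14+CD1c− fraction. If the genes that decline resemble its profile, suspect contamination.
6. Use CD80 and CD86 only to confirm maturation, since gating on them would select the outcome.
7. Digest the remaining explant to verify macrophage retention, and culture each subset for a day to verify that CD1c− cells remain negative. Support for both is limited, findings vary between laboratories, and inflamed tissue may behave differently.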